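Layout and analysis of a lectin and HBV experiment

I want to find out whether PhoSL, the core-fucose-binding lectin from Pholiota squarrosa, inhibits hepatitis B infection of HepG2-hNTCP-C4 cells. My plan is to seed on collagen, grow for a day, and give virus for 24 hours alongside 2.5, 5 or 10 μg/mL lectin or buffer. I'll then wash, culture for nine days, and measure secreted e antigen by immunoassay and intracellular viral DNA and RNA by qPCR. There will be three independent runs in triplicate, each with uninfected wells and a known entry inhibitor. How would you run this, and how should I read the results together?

Because the lectin is present only with the inoculum, this design mainly tests early infection. Use one virus stock and dose, and keep buffer volume and any DMSO or PEG constant. Spread treatments across the plate, avoid edge wells, wash thoroughly, and change medium on a fixed schedule so that the final e antigen sample covers the same interval everywhere.

Lectins can harm or detach cells, and fewer cells would lower all three readouts. Measure viability in parallel wells after exposure and at harvest. Normalise viral DNA to a single-copy host gene and DNase-treated RNA to a stable host transcript. A 10% loss of cells would not account for an 80% fall in e antigen, whereas similar falls in both would point to toxicity.

Uninfected wells give the assay background, while the entry inhibitor shows roughly how much signal comes from leftover inoculum. Average the triplicates, express each dose relative to that run's buffer control, and treat the three runs as your replicates. Three doses can show a trend but will give only a rough IC50.

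Give most weight to e antigen and RNA, which reflect expression from newly formed cccDNA. DNA may fall less because input virus can persist. A fall in e antigen alone would suggest an effect on its production or secretion, and a fall in DNA alone would be weak evidence of reduced infection. No change, with a working entry inhibitor, means no detectable inhibition at these doses.

If e antigen, RNA and DNA fall together with increasing dose in healthy cells, conclude that PhoSL inhibits HBV infection, probably at an early step that a time-of-addition experiment could then locate.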